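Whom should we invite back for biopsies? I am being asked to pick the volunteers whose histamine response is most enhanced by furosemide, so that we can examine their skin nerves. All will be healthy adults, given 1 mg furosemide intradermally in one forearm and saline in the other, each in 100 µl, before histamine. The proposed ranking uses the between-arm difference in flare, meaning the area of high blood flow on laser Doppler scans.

My ranking is useful only if it reflects a changed histamine response. Yet in healthy forearm skin, this much furosemide by itself enlarges the saline flare about twofold, and nobody need feel an itch or see a bump. Histamine flares grow after furosemide by roughly that same added area. I could end up biopsying people who simply react most to the first injection.

The finding isn't uniform across labs, so I'll request histamine-free scans of both solutions here. For each site I want a baseline and ten minutes of images, from which I'll take the contiguous area above the baseline pixel mean plus two standard deviations. Each person's furosemide area minus their saline area gives the drug's own contribution. Itch and swelling get separate columns.

If the flares match and those columns are empty, the proposed ranking can stay. If not, I'll start by trying a new score: the between-arm difference with histamine minus that without. Overlapping flares mean a low score won't prove someone unsensitised. Still, biopsies need a positive reason, so I'll hold the invitations unless scores are clearly above zero.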